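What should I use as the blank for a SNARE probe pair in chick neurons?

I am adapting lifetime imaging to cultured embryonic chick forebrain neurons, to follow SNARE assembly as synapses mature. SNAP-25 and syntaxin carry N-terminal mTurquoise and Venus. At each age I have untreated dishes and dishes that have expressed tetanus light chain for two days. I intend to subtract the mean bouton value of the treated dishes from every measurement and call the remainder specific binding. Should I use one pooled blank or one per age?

Take the silenced boutons out of your blank altogether. Use donor-only neurons of each age for the instrument and fitting background, and a syntaxin/syntaxin pair to check for crowding.

Tetanus light chain cuts VAMP2, leaving both probes intact. The post-fusion cis complexes disappear, so shafts fade, but SNAP-25 and syntaxin remain associated in boutons, probably as binary complexes. In cortical cultures that leaves a little over a tenth of the donor bound. Your subtraction would erase the synapse-specific signal and keep mostly spent complexes.

Get the bound fraction, A1, as the normalised fast amplitude of a two-exponential fit that accounts for incomplete decay. Then calculate A1(bouton) − A1(adjacent shaft) in untreated axons to estimate trans complexes. Choose shafts without docked vesicles, and match acceptor expression near endogenous levels across ages. Silenced boutons should sit near this difference.

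That expectation needs checking in chick. Verify VAMP2 loss by staining, and use C-terminally tagged syntaxin and VAMP2 in untreated cells to confirm that cis complexes are equally abundant in boutons and shafts.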